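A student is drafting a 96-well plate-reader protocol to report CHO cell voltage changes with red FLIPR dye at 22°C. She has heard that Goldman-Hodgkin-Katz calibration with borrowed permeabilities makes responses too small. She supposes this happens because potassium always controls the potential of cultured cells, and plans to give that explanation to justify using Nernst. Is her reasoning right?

**1. What happens, and how secure is her explanation?**

In some HEK cultures, that calibration misses a third to a half of the change, while Nernst above 10 mM K⁺ is within about 10% of voltage clamp. Potassium dominance, underrated by the borrowed values, is the leading explanation, though compensating measurement errors might account for part of the agreement. Her "always" is wrong. CHO and even HEK293T cells can depolarise by half the Nernst prediction or less.

**2. How can she spot a wrong scale?**

She should apply 14, 28, 56 and 112 mM K⁺ in place of Na⁺, at fixed dye and quencher. Regressing ln(F/F0), the log of background-subtracted plateau over baseline, on ln[K⁺] with an intercept gives the slope |z|. Blue dye under voltage clamp gives about 0.7. Values of at least 1 favour underestimation, whereas values well short of 0.6 are consistent with responses inflated twofold or more.

**3. What should her protocol require?**

Red dye on a plate reader won't necessarily have the same sensitivity. She should measure the step voltages electrically, refit |z| against them, and only then report ΔV = (25.4 mV/|z|) × ln(F/F0).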